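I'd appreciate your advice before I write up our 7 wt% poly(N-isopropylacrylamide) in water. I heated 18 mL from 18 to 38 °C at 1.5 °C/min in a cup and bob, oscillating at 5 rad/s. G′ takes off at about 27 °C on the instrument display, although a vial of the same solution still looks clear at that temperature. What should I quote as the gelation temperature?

Most people would shave a little off 27 °C for sample lag and call that gelation. Yet your reading may already be low, perhaps because the sensor heats more slowly than the liquid. Results differ across laboratories, so determine the direction yourself. Repeat with fresh aliquots at several rates from 0.2 to 2 °C/min, and keep the value on which the slowest runs agree. Quote that as a pre-gel onset, which fits your clear vial. For gelation, find the temperature where isothermal sweeps give a frequency-independent tan δ.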